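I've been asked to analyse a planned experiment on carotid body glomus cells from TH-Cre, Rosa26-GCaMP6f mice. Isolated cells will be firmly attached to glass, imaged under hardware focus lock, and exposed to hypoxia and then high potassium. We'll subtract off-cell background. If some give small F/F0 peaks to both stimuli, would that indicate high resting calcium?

Drift is the usual fear, but attachment and focus lock cover it. What bothers me is attributing the whole baseline to the probe, when tissue has optical properties of its own. Through a mouse's skull, for instance, shifts in absorption by blood can masquerade as calcium signals. Here, autofluorescence could inflate F0 in poorly labelled cells, and I'd wrongly blame resting calcium.

In chromaffin cells, TH-Cre is patchy even with Rosa26, and F/F0 doesn't rescue the dimmest cells. Their ratios are about sevenfold smaller with normal kinetics, probably owing to autofluorescence, whereas Sox10-Cre labels more evenly. Glomus cells need their own check, so I'll plot ratios against baseline and compare kinetics. Bright cells with small ratios would suggest high resting calcium. Dim ones with normal timing would suggest weak expression, which I'll test by GFP staining.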